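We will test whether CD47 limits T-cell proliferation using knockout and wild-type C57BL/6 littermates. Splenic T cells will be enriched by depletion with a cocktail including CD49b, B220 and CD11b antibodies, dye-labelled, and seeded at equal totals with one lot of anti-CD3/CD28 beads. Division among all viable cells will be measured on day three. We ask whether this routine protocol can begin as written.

Variation between batches of stimulant would be the common concern, but a single bead lot answers it. My reservation is that the unwanted cells are presumed gone without being counted. Treatments often spare a subset, which then contributes to the result. In mouse retina, for instance, cells that escape patchy gene deletion make an essential gene seem partly unnecessary.

Here the spared subset is immature NK cells, which would be scored as T cells. Depending on how their division compares, they could exaggerate or conceal a genotype effect. The size of that error is unknown.

These cells lack CD49b, B220 and CD11b, are more abundant in knockout spleens, and divide in stimulated cultures, more so in knockouts. Please add CD3, CD4, CD8 and NK1.1 staining for both genotypes, before labelling and on day three. Report NK carryover, seed by CD3+ count, and measure division in NK1.1-negative CD4+ and CD8+ cells. Confirm that any difference persists after further purification of both groups.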